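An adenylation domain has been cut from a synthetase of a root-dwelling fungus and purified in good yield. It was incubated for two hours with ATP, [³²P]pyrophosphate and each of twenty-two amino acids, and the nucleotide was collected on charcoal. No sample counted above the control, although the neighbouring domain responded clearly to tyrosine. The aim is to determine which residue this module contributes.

Rescreen all twenty-two by hydroxylamine trapping, then confirm by intact MS with limited substrate. Both choices follow from how the signals form.

Adenylation turns amino acid and ATP into bound adenylate and pyrophosphate. The isotope starts in pyrophosphate, while charcoal collects ATP. Counts therefore require both adenylate formation and its reversal. If either is negligible, the counts vanish, so a zero cannot say which step is missing.

To separate them, consume the adenylate directly. Supply 150 mM hydroxylamine alongside enzyme, amino acid, ATP and magnesium at pH 8 and 30 °C for 16 hours. The resulting hydroxamate colours acidic ferric chloride, so absorbance at 540 nm, less the no-enzyme value, reflects forward turnover. Select the largest response that clearly beats the amino-acid-free control. Silence in both assays would justify questioning the protein or panel.

Finally, attachment to the phosphopantetheinylated carrier costs one water per residue, giving a shift of n × (amino acid mass − 18.01 Da). Usually n is one, but excess substrate lets some modules go further. Providing around two equivalents of amino acid and ATP restricts those additions and exposes the singly loaded protein.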